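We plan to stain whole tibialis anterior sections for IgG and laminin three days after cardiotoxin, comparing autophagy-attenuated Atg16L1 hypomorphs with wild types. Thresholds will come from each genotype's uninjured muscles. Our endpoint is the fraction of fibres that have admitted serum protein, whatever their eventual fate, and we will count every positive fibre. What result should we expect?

**Best answer**

Relying on one label in a mutant makes me pause, because a new background can add unwanted members to the labelled class. Fly geneticists meet this when normal ovarian cells show the fluorescence meant for mutant ones, probably through incomplete repression.

That error requires labelled cells that fall outside the category being reported. It arises in your line when IgG is read as necrosis, since many positive fibres look normal and apparently survive. Your category, however, is entry of serum protein regardless of fate. IgG is a serum protein, so dying and surviving positive fibres both belong.

Expect a larger fraction in the hypomorphs, possibly most of the section, with wild-type staining concentrated in the lesion. Count every positive fibre as planned, and report the percentage that became permeable.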